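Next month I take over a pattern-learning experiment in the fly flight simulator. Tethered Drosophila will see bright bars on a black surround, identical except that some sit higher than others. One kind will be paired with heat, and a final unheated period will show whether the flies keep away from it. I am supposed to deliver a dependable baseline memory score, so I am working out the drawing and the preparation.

The drawing has two heights to specify: the separation between the bars and their average elevation. It would be easy to choose the first and let the second default to eye level. On black, however, memory for this task peaks at an average near +10°, and a centered layout can make competent flies seem unable to learn. Showing that naive flies tell the bars apart would not reveal the loss. The part of the eye that sees the bars matters, which might reflect uneven attention across the visual field.

So I will shift both bars together until their midpoint is 10° above the eye's equator. To make that angle hold for every fly, I will adjust head pitch to 0° under a measuring eyepiece, with the clamp positioned as for recording.

Our flies and display need not share that optimum. I will run the raised and centered versions in alternation and compare the unheated periods. With no memory in either, I will step from −20° to +30° by 10°, using new flies each time. The baseline will come from a fresh group that confirms the best setting.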